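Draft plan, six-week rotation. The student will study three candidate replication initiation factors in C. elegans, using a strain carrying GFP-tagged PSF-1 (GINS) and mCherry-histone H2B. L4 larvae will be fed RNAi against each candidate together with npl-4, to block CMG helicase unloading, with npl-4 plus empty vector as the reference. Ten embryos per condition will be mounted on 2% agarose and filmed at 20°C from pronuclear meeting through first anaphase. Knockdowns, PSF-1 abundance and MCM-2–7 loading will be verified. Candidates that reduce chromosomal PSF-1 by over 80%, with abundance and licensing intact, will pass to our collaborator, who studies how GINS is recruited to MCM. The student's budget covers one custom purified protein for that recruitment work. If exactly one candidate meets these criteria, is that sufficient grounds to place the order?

An 80% loss of chromosomal PSF-1 would be striking, so let us see what else could produce it. Loss of PSF-1 protein and failed licensing are covered by our criteria. Double feeding can weaken npl-4 RNAi and let unloading resume, but we are verifying the knockdowns. Ten embryos should also be ample for an effect this large.

What does the movie actually measure? Depleting NPL-4 keeps CMG on chromatin after replication terminates, making it visible on condensed chromosomes. That is a fairly direct assay of unloading, but we are using it to infer assembly. By pronuclear meeting, the first S phase is already over. We therefore see only the GINS that was recruited, stayed in the helicase throughout replication, and remained there into mitosis.

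A factor needed to recruit GINS would lower that signal. So could one that holds CMG together during elongation, or one whose loss allows removal by a route independent of NPL-4. All could leave abundance and licensing intact. Having exactly one hit does not distinguish them, and although choosing initiation candidates makes an assembly defect plausible, their role is what we are testing. The collaborator needs a protein that acts at recruitment, so we risk spending our only order on one that acts later.

We can address this cheaply with the same strain by filming from the end of meiosis II, when replication begins and PSF-1 can be sought on the still compact chromatin. If PSF-1 arrives normally and is lost later, the defect is in retention. If it fails to arrive while clearly appearing in controls, we have evidence for an assembly defect. Whether the factor acts directly is then a fair question for the purified protein.

I am confident that the present criteria alone are insufficient, even though the hit may well be real. We should hold the order, film that earlier window for the one candidate, and buy the protein if initial PSF-1 recruitment fails.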